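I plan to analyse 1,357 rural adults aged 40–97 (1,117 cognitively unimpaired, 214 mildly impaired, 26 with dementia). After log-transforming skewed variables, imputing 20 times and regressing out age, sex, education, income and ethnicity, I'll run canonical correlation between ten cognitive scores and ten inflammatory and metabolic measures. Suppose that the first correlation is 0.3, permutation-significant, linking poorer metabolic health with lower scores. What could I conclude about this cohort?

I start with what reaches the analysis. Log transformation limits the pull of extreme marker values, and residualising removes the modelled contributions of age, sex, education, income and ethnicity. What remains is whether people with worse markers than their demographics predict also score worse than predicted. Across ages 40 to 97, a linear adjustment could leave some curvature in both sets. To produce the whole correlation, though, that remainder would need to explain roughly 30% of each composite's variance, which is implausible. An age spline would check for a smaller contribution.

Next, canonical correlation chooses weights to maximise agreement, so some noise becomes apparent signal. With ten variables on each side and 1,357 people, I'd roughly expect a first correlation of 0.15 to 0.17 from chance alone. The observed 0.3 is well above that, and the permutation test accounts for the same optimisation. Imputation shouldn't manufacture the difference when the completed datasets are analysed separately and missingness is moderate. I'd expect some shrinkage in held-out data, perhaps to around 0.25.

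Finally, I wonder whether the 26 people with dementia could carry the result. They are only about 2% of the sample, so they would have to be extreme metabolically as well as cognitively. That seems unlikely, and rerunning without them would show it directly.

I would conclude that this cohort has a real, modest association between poorer metabolic health and lower cognitive performance, beyond the demographic factors adjusted for. The two weighted composites share about 9% of their variance in this sample, which is different from explaining 9% of all cognitive variation. I'd use the loadings to describe which markers and tests contribute. The finding is cross-sectional and concerns a mostly unimpaired group, so it doesn't establish causal direction or predict who will decline.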